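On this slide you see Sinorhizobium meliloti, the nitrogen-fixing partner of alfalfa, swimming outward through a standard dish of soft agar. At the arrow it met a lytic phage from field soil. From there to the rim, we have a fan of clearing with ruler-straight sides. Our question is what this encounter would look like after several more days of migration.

The fan might close. Dead cells leave attractant behind, which can lure the two flanks together until only a narrow infection accompanies the front. A standard dish can run out before the turn begins. For this species, you need to check: use a 24-cm plate under mineral oil, and film for two days, longer for slow swimmers. Look for constant gap width and matching infection and front speeds. If you simulate it, keep food and attractant distinct and divide infection into sequential stages, or your model may wrongly keep the fan open.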